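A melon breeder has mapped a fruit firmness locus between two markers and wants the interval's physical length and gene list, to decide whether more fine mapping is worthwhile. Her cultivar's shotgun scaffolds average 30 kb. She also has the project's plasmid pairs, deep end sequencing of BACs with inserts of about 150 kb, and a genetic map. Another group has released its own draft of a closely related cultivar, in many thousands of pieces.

Most people would connect the markers through BAC pairs and read off the genes. Consider, however, how those pairs arise.

With insert length I and scaffold length L, a clone's ends land about I/L scaffolds apart. Here 150/30 = 5. Scaffold 1 links to 6 and then 11, while 2 links to 7 and then 12. Each chain records the other's sequence as empty space. If k chains cover one region, their summed span approaches k times its length, and the chain carrying her markers omits genes held by the others. More clones mostly add jumps of the same scale. Insert lengths also scatter by roughly a scaffold's length, so a position solver cannot be assumed to recover local order.

She therefore needs links between immediate neighbors. An independent draft supplies them, because even a fragmented one mostly breaks elsewhere. The steps follow from this.

1. Finish plasmid scaffolding from small inserts to large, requiring two pieces of evidence for all joins from here on.
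2. Check the other cultivar's collinearity against the genetic map. If it fails, replace steps 3 and 4 with 40 kb fosmid end links.
3. Align the assemblies with an identity cutoff suited to their single-copy divergence. Chain hits into unique anchors by dynamic programming, allowing small repeat gaps.
4. Merge scaffolds anchored successively on one draft scaffold, adopting order, orientation and approximate gaps but no bases.
5. With L now larger and I/L smaller, add BAC pairs and anchor to the map.
6. Compare total span with genome size estimated from the original scaffolds plus unassembled reads. Plot genetic against physical positions, count full-length cDNAs aligning intact, and confirm that unplaced pieces are gene poor.
7. Measure the interval and list its genes.

The length remains approximate because borrowed gaps describe the other cultivar. The approach has had little testing, so she should verify local order with markers inside the interval.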